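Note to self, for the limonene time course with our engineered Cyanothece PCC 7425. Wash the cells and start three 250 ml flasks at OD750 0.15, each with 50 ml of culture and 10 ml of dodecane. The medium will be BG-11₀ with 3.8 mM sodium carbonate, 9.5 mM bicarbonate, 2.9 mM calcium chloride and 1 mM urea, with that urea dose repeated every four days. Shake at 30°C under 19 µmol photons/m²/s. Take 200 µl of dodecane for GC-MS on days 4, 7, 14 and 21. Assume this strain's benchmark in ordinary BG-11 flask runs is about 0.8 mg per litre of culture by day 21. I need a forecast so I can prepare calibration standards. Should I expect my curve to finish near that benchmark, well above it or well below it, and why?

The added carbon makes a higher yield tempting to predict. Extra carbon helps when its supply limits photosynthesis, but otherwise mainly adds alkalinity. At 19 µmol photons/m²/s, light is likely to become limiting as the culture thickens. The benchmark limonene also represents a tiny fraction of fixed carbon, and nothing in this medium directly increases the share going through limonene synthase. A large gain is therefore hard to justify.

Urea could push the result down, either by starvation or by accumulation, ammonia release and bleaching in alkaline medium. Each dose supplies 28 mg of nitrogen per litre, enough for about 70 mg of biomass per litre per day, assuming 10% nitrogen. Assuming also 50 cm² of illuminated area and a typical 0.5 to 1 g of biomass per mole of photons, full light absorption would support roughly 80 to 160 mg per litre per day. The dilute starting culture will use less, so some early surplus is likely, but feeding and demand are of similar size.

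This balance describes what the flask could support, and taken alone it favours a yield near the benchmark. Its untested assumption is that the inoculum grows normally enough to use that light and nitrogen. An early setback would leave fewer cells making limonene for much of the run, however well they were fed.

No calculation from these quantities predicts such a setback. Limited experimental evidence simply indicates that this strain, when dilute and living on urea, is inhibited by a dodecane layer that it tolerates on nitrate. Adding the solvent at inoculation costs more product than the early trapping saves.

The forecast for the plan as written is therefore well below the benchmark, probably under 0.4 mg per litre, with the exact shortfall uncertain. Because 50 ml of culture feeds 10 ml of solvent, day 21 should read below about 2 µg/ml. Standards from 0.02 to 5 µg/ml allow for weak early samples while still covering the benchmark.

The better course is to add the dodecane after 72 hours, though even then about half the nitrate yield is the most to expect. Three extra flasks overlaid at the start, compared for growth and limonene per litre, would reveal the penalty directly.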